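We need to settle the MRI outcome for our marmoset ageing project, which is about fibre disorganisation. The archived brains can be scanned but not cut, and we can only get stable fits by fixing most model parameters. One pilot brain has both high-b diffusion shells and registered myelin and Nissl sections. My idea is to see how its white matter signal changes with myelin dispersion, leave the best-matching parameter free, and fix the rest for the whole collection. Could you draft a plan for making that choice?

Your choice will depend on whether the pilot regression holds myelin density constant. Disorganised regions are commonly less myelinated, so their signal combines lower anisotropy with a slight change in the spherical mean. That combination looks like axons giving way to extra-axonal space. You could easily free that fraction and freeze orientation dispersion, the very thing you hope to follow.

First, obtain area fraction and structure tensor dispersion from each stain, and see how strongly they correlate. Convert each shell to its rotationally invariant mean (l=0) and anisotropy (l=2).

Second, regress those summaries on all four centred stain measures simultaneously, with an intercept for the baseline. Base your decision on the myelin dispersion coefficients from this fit. Nissl dispersion belongs among the covariates but is no substitute.

Third, turn the coefficients into Δy = βδ, taking δ as the distance between the measure's 0.1th and 99.9th percentiles. Repeat on bootstrap samples of voxels to find the covariance C.

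Fourth, generate about 20,000 parameter combinations credible for fixed marmoset tissue. Vary each parameter slightly, offsetting one fraction against another, and learn how the derivative's mean μ and covariance Σ depend on baseline. Rank the candidates by integrating the likelihood of Δy under N(aμ, a²Σ + C) over all change sizes a, including negative ones, and normalising.

Finally, free the leading parameter only if its plotted prediction and chi-squared distance show real agreement. For orientation dispersion, no shell's mean should move appreciably. If nothing agrees, postpone the choice, however high the probability. Run your original single-measure version too, since a different answer exposes shared variance.

Treat the decision as provisional, and section a second brain if one becomes available. The technique is not widely validated, considers single changes only, and cannot adjust for unmyelinated axons. It also cannot show that the parameters you fix stay constant with age.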